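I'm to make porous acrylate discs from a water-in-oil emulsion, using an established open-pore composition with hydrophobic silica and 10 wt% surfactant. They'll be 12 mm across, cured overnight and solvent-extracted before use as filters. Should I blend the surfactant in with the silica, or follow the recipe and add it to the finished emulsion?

Two stabilizers share one interface, so whichever arrives first may hinder the other. Premixed surfactant can prevent a stable emulsion, probably by changing how the particles wet. Added last, it can leave pores closed, probably because too little gets through the particle shells. That's why a small dose is best diluted in monomer and shaken in with the last water portion still to come. Labs' results are mixed, so anyone cutting the dose should check that timing.

But the trouble with final addition depends on surfactant being scarce. Mine is generous, the recipe is established at that dose, and extraction removes any reason to lower it. I'll add it to the finished emulsion, as written.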